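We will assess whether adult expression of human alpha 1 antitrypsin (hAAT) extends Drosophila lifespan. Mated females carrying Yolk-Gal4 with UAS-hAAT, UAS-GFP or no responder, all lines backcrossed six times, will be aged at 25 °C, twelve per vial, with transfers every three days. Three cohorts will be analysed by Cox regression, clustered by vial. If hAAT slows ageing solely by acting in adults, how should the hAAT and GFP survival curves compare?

If you ended up wrongly claiming an adult effect with every control looking fine, the first place I'd look is the timing of expression. Larval hAAT could alter growth or reserves and so change lifespan, and neither control would reveal that. However, Yolk-Gal4 uses yolk protein regulatory sequences that are active in the adult female fat body and depend on sex and maturation. It has no temperature switch or drug-dependent off state to fail. Any larval expression from the driver, or basal expression from the UAS insertion, would have to be strong enough to leave a lasting effect on survival. That is unlikely here, and your supposition of action solely in adults is well matched to this driver.

I'd also consider whether hAAT could look beneficial simply because GFP shortens life. That cost would have to be as large as the apparent extension, and your driver-only females would expose it by outliving the GFP flies. Six backcrosses also make a large background difference unlikely.

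Finally, making a secreted protein in the fat body might compete with yolk production, and reduced egg laying can lengthen female life. Cytoplasmic GFP would not fully mimic that burden. It would probably take a substantial fall in fecundity, which nothing here suggests, and it would bear on how hAAT works in adults more than on the direction of the comparison.

You should therefore expect the hAAT curve to lie to the right of the GFP curve. The two should overlap early, while few flies are dying, and then separate, with a longer median lifespan for hAAT and a Cox hazard ratio below one. Slower ageing should also appear as a shallower rise in mortality with age and longer survival of the oldest flies. GFP and driver-only females should track each other closely. The design is suitable as it stands.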